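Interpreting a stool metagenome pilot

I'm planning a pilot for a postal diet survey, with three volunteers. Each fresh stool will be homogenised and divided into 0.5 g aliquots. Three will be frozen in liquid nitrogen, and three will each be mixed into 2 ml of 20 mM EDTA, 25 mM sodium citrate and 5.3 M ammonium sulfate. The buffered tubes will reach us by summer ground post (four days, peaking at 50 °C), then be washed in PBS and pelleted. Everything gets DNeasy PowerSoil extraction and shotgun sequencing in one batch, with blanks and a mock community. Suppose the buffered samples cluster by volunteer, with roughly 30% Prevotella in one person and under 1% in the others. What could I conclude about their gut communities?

My first thought is the heat, since four warm days would transform untreated stool. Here, though, concentrated ammonium sulfate stops growth and precipitates proteins, while EDTA and citrate bind the metals that nucleases need. Some DNA may fragment at 50 °C, but short-read sequencing tolerates that.

The PBS wash removes salt that could disturb extraction, but it also imposes an osmotic drop, and DNA from ruptured cells could leave with the supernatant. That might underrepresent Gram-negative organisms, including Prevotella. To invent this contrast, however, recovery would have to differ more than thirtyfold between identically treated stools. Modest, broadly shared losses are much likelier, and the same applies to PowerSoil lysis bias. The unwashed frozen aliquots will show the combined effect of buffer, shipping and washing.

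I would conclude that one volunteer has a Prevotella-rich stool community, that the other two have little Prevotella, and that individual differences survived posting. I expect the frozen aliquots to show the same pattern, and would use them to judge how accurate the 30% figure is. Three people sampled once cannot tell me whether diet explains the difference.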